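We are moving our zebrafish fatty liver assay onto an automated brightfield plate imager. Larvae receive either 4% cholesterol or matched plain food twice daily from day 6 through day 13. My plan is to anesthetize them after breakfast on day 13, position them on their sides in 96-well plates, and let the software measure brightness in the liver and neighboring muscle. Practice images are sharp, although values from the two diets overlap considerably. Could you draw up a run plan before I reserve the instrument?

Reserve the imager for day 15, and withhold food for the preceding 48 hours. Many responsive livers are still clear after a meal, and automation cannot detect opacity that has yet to develop. Your schedule could miss about a third of responders, and waiting just one day recovers few of them.

1. On day 13, feed at 09:00 and transfer both diet groups into clean water without food at 11:00.
2. Feed nothing further, then anesthetize and load them at 11:00 on day 15.
3. Lock illumination, exposure and white balance across plates.
4. Have the software divide mean liver gray value by mean adjacent muscle gray value. Darker livers give lower ratios.
5. Inspect the control wells for clear livers, because starvation can also produce steatosis, and verify lipid in a subset with Oil Red O.

Support for this interval is modest and strains differ, so first image a few individually housed larvae at 0, 24 and 48 hours to see when your diets separate best. Describe the endpoint as fasting-associated steatosis, giving the fast's duration.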